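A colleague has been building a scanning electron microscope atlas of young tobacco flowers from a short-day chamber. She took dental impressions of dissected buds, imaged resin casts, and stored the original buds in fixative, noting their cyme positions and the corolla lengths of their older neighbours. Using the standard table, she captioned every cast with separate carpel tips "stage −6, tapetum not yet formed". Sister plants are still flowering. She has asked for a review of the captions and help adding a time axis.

The captions claim more than the casts can show. Carpels remain unfused across more than one anther stage, and under short days the inner tapetum arises about two days before fusion. Buds with nearly touching tips probably have an inner tapetum but no outer one, so their anthers may be captioned about a stage too young. The stored buds allow a correction.

1. Most importantly, section the bud behind each image. Record carpel state, inner tapetum and outer tapetum independently. Check apparent fusion too, since tips that look joined on a cast may retain distinct epidermises.

2. Measure each pistil, using the sections for those under 3 mm.

3. Measure corollas daily on the sister plants, and choose a reference length R within exponential growth. A corolla reaches R at t = t2 − (t2 − t1) × ln(L2/R)/ln(L2/L1), where L1 and L2 are the lengths bracketing R at times t1 and t2. The interval between successive flowers reaching R is a plastochron. Average these by position, because they can double along a cyme, and check that successive flowers have similar exponential growth rates.

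4. Give each harvested cyme a plastochron index, n + ln(Ln/R)/ln(Ln/Lnext). Flower n is the youngest with a corolla exceeding R, Ln is its length, and Lnext is that of the next younger flower. Align cymes by converting index differences into days with the appropriate plastochrons, then subtract successive plastochrons to age the imaged buds.

5. Plot every feature against age and pistil length. Retain buds whose organs suggest different stages, since they expose weak markers. Drop any surface feature as a predictor of tapetum formation if it occurs both before and after that event.

Each revised caption should describe the two organs separately. Present ages as uncertain by about a day and specific to this cultivar and chamber.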